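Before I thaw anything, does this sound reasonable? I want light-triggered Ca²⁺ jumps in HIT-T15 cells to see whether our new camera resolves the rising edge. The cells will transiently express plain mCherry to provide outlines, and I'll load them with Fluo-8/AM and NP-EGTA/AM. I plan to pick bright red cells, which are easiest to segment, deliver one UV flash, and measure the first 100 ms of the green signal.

Yes, it does. Bright HIT-T15 cells are weaker responders when their brightness reports the STIM1 actuator hBACCS2, which depends on a limited supply of the cells' own Orai. That is when you would co-express ORAI1. Your flash releases Ca²⁺ directly from NP-EGTA inside the cell, so the jump needs neither STIM1 nor Orai, and your mCherry merely marks the outline. Load the cage and dye as planned, choose the bright cells that segment cleanly, and record the flash response at the frame rate you want to test.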